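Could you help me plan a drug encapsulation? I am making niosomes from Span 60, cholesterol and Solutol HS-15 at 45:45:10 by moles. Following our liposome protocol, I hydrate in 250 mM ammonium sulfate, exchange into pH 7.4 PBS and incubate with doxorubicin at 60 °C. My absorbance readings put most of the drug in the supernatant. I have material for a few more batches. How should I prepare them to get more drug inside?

Make two changes first: load at room temperature, and replace the outside PBS with pH 9 Tris. Rigid liposomes need heat to admit doxorubicin. Your membranes admit it unheated, and warming appears to drain the gradient that holds it inside. Tris roughly doubles measured entrapment, probably because more drug is uncharged and able to cross, although the effects of buffer and pH have not been separated.

1. Prepare Span 60, cholesterol and Solutol at 55:35:10 by moles. The lower cholesterol helps modestly.
2. Hydrate in 120 mM ammonium sulfate. Using 250 mM can enlarge vesicles without improving loading.
3. Sonicate and extrude now, since later sizing can release drug.
4. Just before loading, exchange into 0.1 M Tris, pH 9.0.
5. Add one volume of 1 mg/mL doxorubicin in saline to nine volumes of vesicles, starting near 1:10 drug to membrane mass.
6. Leave unstirred in the dark at room temperature. Sample at 15, 30 and 60 minutes, because entrapment can peak and then fall.
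7. Keep part of each sample whole and promptly pellet the remainder at 4 °C. Dilute suspension and supernatant equally in 1:1 isopropanol and Tris, and read at 482 nm against matched standards.
8. Calculate entrapment (%) as 100 × (1 − supernatant concentration/total concentration).

Expect roughly 55–70%, so remove free drug before use. Include vesicles with Tris on both sides, since these can take up about a third of the drug without a gradient. Alkali can also precipitate or degrade doxorubicin, so spin a vesicle-free sample and compare total drug before and after incubation.

The evidence for these conditions is limited, so confirm them by loading portions of one batch at both temperatures in each buffer.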